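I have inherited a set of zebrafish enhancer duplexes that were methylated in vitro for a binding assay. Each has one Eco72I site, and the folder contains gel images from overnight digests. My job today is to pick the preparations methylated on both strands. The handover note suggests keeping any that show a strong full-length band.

That band collects fully methylated molecules plus surviving hemimethylated ones. With 1.8 units per pmol for 16 hours at 37 °C, Eco72I clears unmethylated DNA, spares fully methylated DNA and cuts roughly half of hemimethylated DNA, whichever strand is marked. I cannot assume strong protection from an adjacent methyl or modest enzyme excess. Since one half is only approximate, I will digest matched synthetic controls in all four methylation states alongside the samples. Dividing each sample's cut fraction by the hemimethylated controls' cut fraction gives my upper limit on incomplete methylation.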